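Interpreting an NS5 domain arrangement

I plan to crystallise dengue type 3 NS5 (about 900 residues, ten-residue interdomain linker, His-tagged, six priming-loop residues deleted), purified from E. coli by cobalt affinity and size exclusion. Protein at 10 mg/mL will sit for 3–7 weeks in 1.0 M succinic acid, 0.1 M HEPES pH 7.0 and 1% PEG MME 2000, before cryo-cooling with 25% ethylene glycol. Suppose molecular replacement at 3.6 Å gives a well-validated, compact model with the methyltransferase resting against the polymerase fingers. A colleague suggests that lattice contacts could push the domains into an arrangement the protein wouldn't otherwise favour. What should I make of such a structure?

Let's draw two domains, a short tether and the interface between them, then ask what the crystal adds compared with solution. It adds neighbours and molar succinate, both of which can favour compact states. For packing to invent our arrangement, though, those contacts must outweigh the protein's own interface. A ten-residue linker keeps the domains at high local concentration, and methyltransferase docking against the fingers is an established feature of flavivirus NS5. Selection of an existing state is much likelier than creation of a new one.

We can size that up by comparing the interface's buried area and conservation with those of the lattice contacts. If we have several copies in the asymmetric unit, the same arrangement among different neighbours would argue strongly against packing. Those copies share the succinate, so their agreement wouldn't tell us the population at physiological salt. They also share the priming-loop deletion, but that lies inside the polymerase, away from this interface.

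Could we have inherited the arrangement from the search model? At 3.6 Å, bias can mislead us about side chains and the linker, but a misplaced domain of about 260 residues would hardly survive good validation. Placing the domains separately and inspecting omit density would settle it.

We should take the structure as a credible compact conformation that NS5 can adopt by itself, describing the domain orientation confidently and individual contacts cautiously. It may coexist with other compact or open states. To claim that it dominates in solution, we'd want SEC-SAXS in physiological buffer.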